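Metronidazole residues disappear from refrigerated homogenised egg. A month at 4 °C typically removes more than half of the drug and about three quarters of its metabolite, hydroxymetronidazole, and three months removes nearly all of both. Refrigerating samples for weeks therefore gives falsely low or negative results. Internal standards added at extraction cannot correct for these earlier losses.

**How should I store samples?**

Freeze homogenised egg promptly at −20 °C and analyse it within a month. Both compounds stay stable for that long. By three months, roughly 15% of the drug and 20% of the metabolite are lost.

**Can I rescue a sample that has been refrigerated for weeks?**

You cannot recover its original concentration. Average losses are unreliable as correction factors, and a few micrograms per kilogram, although easily quantifiable at first, can become undetectable within a month. A more sensitive method measures only what remains. Freeze what is left, report the storage history, and treat positive results as minimum values and negatives as inconclusive.

**Why do the residues disappear?**

Breakdown by the egg's own chemistry is an untested explanation, and spoilage microbes introduced during mixing could be responsible instead. Freezing is the right choice either way.

**What if my routine requires refrigeration?**

Check any delay beyond same-day extraction. Following your usual handling, separately prepare several unspiked homogenates with low but clearly quantifiable residues. Assay both compounds in triplicate. Store aliquots at 4 °C and −20 °C for your longest delay, then reassay against fresh standards. If all match their starting values within assay variation, that delay and handling are acceptable. If any refrigerated batch falls, freeze on arrival. If frozen aliquots also fall, check the assay and shorten storage. This detects loss without identifying its cause.

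**How far does this apply?**

The effect is established in previously frozen egg homogenate from dosed hens, from a few micrograms to about two milligrams of metronidazole per kilogram. Rates may differ in intact, never-frozen, pasteurised or spiked egg, and for other nitroimidazoles, so do not assume that these are safe to refrigerate.

**When is refrigeration fine?**

Brief chilling before same-day extraction is reasonable. If you want to know what a refrigerated product contains today, measure it as it is. If you need to know what the egg contained at collection, extract it that day or freeze it at −20 °C and analyse it within a month.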